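To find which layer of a neural network best resembles a brain region, researchers compare their responses to sounds. The winner can recur across listeners yet change with the metric, because one metric reweights the network's features and another does not.

Tests for faint gene flow can also agree across small sets of species, then reverse when species are added, possibly because population sizes are poorly estimated. In each case, repetition within one setup conceals dependence on that setup.

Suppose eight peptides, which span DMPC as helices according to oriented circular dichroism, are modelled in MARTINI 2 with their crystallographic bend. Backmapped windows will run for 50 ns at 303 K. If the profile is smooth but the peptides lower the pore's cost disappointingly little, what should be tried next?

Extra windows would be like extra listeners. The counterpart of the metric or species set is the secondary structure. A coarse-grained hinge can admit U-shaped peptides that need microseconds to straighten, so they survive backmapping and leave a converged-looking profile tens of kJ/mol too high. The peptide would be underrated.

Experience varies among laboratories, so count U-shaped and spanning peptides before and after backmapping. Then repeat the whole preparation with every residue helical, equilibrating each window for 500 ns before conversion. Report both profiles. Unlike the rival metrics, these can be judged against experiment, so prefer the continuous helix for matching the dichroism, and not merely for giving a lower value.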